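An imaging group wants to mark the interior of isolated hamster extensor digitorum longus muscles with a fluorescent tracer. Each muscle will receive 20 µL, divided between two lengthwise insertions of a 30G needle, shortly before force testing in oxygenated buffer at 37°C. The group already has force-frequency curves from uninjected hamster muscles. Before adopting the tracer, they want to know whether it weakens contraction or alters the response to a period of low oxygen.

Question 1. If labeled muscles gave only two-thirds of the usual maximal force, would the tracer be to blame?

Answer. That result alone could not show it. In an isolated rat muscle of this type, two such insertions remove about 30% of maximal specific force without any fluid, and 20 µL of saline makes no detectable difference. Even tolerated solutions can leave force 35–40% down. Comparing needle area with muscle area predicts far less harm. One untested explanation is that a lengthwise track crosses many short, oblique fibers and disables each one. The provisional expectation is therefore vehicle force = 0.7 × uninjected force. The rat evidence is sparse, and the factor needs checking in hamsters.

Question 2. How should the group isolate the tracer's effect?

Answer. They should pilot untreated, needle-only and vehicle muscles, matching handling times and fixing the number, length and direction of insertions. Needle-only against untreated measures the puncture cost, and vehicle against needle-only measures the fluid cost. Tracer against vehicle then answers their question. These comparisons belong at 100–200 Hz, since weaker stimulation can conceal the deficit. Their measured vehicle-to-untreated ratio replaces 0.7.

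Untreated muscles should match the existing curves, with the other two controls close to each other. If vehicle falls well below needle-only, the solution and volume need attention. If both are too weak to use, fewer or shorter insertions are the first thing to try.

Question 3. How should they analyze the response to low oxygen?

Answer. They should record each baseline after injection and calculate retained fraction = force after the challenge ÷ that baseline. A baseline taken before injection would count puncture damage as an effect of hypoxia. They should also report absolute specific force, because a muscle can retain a normal fraction while being much weaker than one that was never injected.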